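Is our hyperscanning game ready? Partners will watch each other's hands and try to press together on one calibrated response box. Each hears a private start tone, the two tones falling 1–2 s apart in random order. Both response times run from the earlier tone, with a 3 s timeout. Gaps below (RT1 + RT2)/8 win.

Best answer: People usually ask about unequal device lag, but your single calibrated box covers that.

The subtler question is whether a mere habit could earn points and pass for skill, as badly matched control genes can boost a cell-identity score whatever the cell is. With this rule, two people racing can win without coordinating. Experience is mixed, so anyone using a shared cue should check, and consider smoothly tightening fast margins.

But that shortcut needs both reactions to start together, and yours start at least a second apart. Racers would press at about 0.3 and 1.3 s at best, leaving a 1 s gap against a 0.2 s margin. Racing already loses, so run the game with the rule as written.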